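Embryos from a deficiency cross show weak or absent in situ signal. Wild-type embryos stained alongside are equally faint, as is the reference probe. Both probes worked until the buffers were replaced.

The new buffers are the likeliest cause. Wild-type embryos and the reference probe are faint too, so this run says nothing about the deficiency.

Assuming alkaline phosphatase detection, suspect the staining buffer first, because the enzyme is slow at the wrong pH. Make it fresh with 100 mM Tris pH 9.5, 100 mM NaCl, 50 mM MgCl2 and 0.1% Tween 20, and check the final pH. Rinse embryos in it three times before adding NBT/BCIP, since leftover phosphate inhibits the reaction. For peroxidase detection, check instead that nothing contains azide.

Next comes excessive stringency, as too little salt or too much formamide strips the probe. Remake the hybridization buffer, typically 50% deionized formamide and 5x SSC with your usual blockers, and check the wash dilutions against the old recipe. Confusing 2x with 0.2x SSC is an easy slip. The third possibility is RNase in the PBT or hybridization buffer, which calls for fresh solutions in RNase-free water and clean bottles.

For a quick test, add a microliter of antibody conjugate to substrate in the suspect staining buffer and in a fresh batch. Color should appear within minutes, and slower development in the suspect buffer identifies the fault. If neither develops, replace the substrate or antibody. To check for RNase, incubate some probe in the suspect PBT for an hour at 37°C and run it on a gel beside untreated probe.

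Then run the reference probe on wild-type embryos with fresh or borrowed working buffers. Use a new probe dilution, since anything stored in the suspect buffer may be damaged. If the signal stays faint, fix new embryos with fresh formaldehyde and PBS, and resynthesize the probe if it looks degraded.

Return to the deficiency embryos once that control stains in its usual time. In future, keep some of each working buffer until its replacement has been tested.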